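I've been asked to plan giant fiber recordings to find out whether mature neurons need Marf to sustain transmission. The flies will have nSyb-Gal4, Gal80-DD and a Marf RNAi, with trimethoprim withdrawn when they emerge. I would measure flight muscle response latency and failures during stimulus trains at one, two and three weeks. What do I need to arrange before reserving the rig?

I'll put the crosses on 1 mM trimethoprim at 18°C and leave them there until eclosion. Our usual 25°C would be quicker, but the drug only partly silences this driver there, and with Vps13D RNAi that yields adults that are impaired on arrival. How much it matters for my Marf line isn't established, so cool rearing is my default. An electrode at one week can't tell me whether a weak circuit deteriorated or was built badly.

I need a control RNAi on the same shelf and the same food, and I should allow about three weeks for development. New adults will go onto plain food at 25°C to start the knockdown.

I'll test both genotypes for day-1 climbing and add a recording that day. Normal movement can conceal a little leak, so I also want a cellular readout before induction. Marf mediates mitochondrial fusion, which makes fragmentation in larval motoneurons the natural choice.

If the early measures match controls, I'll interpret later transmission failure as adult-onset. If they differ, I'll report those defects as developmental and describe any later worsening from that starting point.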